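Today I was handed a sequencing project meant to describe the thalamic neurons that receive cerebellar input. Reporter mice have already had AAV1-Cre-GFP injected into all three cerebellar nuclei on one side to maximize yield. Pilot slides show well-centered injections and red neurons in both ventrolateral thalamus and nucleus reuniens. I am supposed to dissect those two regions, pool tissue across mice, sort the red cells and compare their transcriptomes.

The sorter will collect red cells whatever their source of Cre. Reuniens receives parabrachial input, and a well-centered cerebellar injection can still infect parabrachial neurons, probably along the superior cerebellar peduncle. Larger volumes seem to make this worse. I could end up profiling parabrachial recipients under a cerebellar name.

So I won't pool yet. I'll fix each hindbrain and section along the peduncle through the whole ipsilateral parabrachial nucleus, external lateral part included. At fixed settings, I'll compare its nuclear GFP with the core and a reserved slice of ventrolateral thalamus. Dim nuclei are compatible with synaptic transfer, while nuclei resembling the core suggest infection. This is only a rough guide, with no validated cutoff.

I'll reject donors with substantial infection or dense amygdala fibers, record trace infection in the others, and see whether reuniens yield follows it. Replacements will get smaller, more dorsal injections.

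The ventrolateral samples rest on an established pathway. The reuniens samples can't be called cerebellar recipients yet, so I'll request retrograde tracing from reuniens before paying to sequence them.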